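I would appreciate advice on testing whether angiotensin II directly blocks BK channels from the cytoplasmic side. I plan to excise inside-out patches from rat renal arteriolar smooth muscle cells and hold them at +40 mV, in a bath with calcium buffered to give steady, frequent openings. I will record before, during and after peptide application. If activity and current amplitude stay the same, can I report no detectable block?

You can. A flat trace is misleading when you ask whether angiotensin II can inhibit BK channels in cell-attached patches on these cells. There, the hormone raises calcium and leaves activity unchanged, even though it inhibits strongly when ionomycin holds calcium high.

Your patches are excised, however. The bath sets their calcium, the channels are already active, and cell signaling is outside your question. Ionomycin would contribute nothing.

Record a stable control period at +40 mV, switch to peptide in an otherwise identical solution, and then wash it out. Match free calcium and pH across the solutions, and run vehicle switches on other patches to follow drift. For each period, measure single-channel amplitude and NPo, the number of channels times their open probability. Calculate 1 − NPo(peptide)/NPo(control), and inspect the openings for flicker or reduced height.

If none of these differs from vehicle, write that angiotensin II produces no detectable direct block from the cytoplasmic face at the concentration, voltage and calcium you used.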